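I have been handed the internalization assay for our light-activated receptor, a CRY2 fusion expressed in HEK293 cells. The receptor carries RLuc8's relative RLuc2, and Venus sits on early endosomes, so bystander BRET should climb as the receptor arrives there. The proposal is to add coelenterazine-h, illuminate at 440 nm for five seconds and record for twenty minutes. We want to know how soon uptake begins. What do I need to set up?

Above all, I need to move the stimulus to 490 nm and try it on cells that have the BRET pair but no CRY2. With RLuc8 and coelenterazine-h, five seconds at 440 nm lowers cyan output and pushes up an ERK sensor's yellow/cyan ratio with no switch present. The luminescence is back within two minutes. I can't assume RLuc2 does the same, but a similar rise here would look just like early arrival at endosomes.

That dimming comes from the luciferase reaction, so having no ERK sensing domains gives me no reassurance. If it starts with coelenterazine-h absorbing light and briefly changing the enzyme, my closely related donor could well be vulnerable too.

First, I'll find a 490 nm filter that blocks 440 nm. CRY2 still responds that far from its peak. My opening dose will be a single 100 ms flash at 55 µW/cm², which is enough to bring CRY2 to membrane-bound CIBN, though our receptor might need a different amount.

Next, I want evidence of activation that doesn't involve BRET. I'll check the illumination by watching mCherry-CRY2 move to membrane CIBN, then image an mCherry-tagged version of our receptor to see that it responds as well.

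For the control, I'll delete CRY2 from the receptor, keep RLuc2 and endosomal Venus, and add substrate as usual. I'll record a baseline, deliver the exact flash I intend to use, and continue for three minutes, plotting cyan and yellow separately beside the ratio. Any movement in that ratio means turning the dose down, rerunning the control and making sure the switch still works.

I'll collect the twenty-minute uptake curves with a 490 nm flash that activates the receptor and leaves the deletion construct's ratio level.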